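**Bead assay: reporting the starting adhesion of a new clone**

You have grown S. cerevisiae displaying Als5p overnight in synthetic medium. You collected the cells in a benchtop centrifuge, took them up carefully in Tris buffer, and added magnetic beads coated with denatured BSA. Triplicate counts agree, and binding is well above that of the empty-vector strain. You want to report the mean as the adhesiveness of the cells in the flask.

These cells have been through a pellet. Als5p responds to force, and a single spin with careful resuspension can raise initial binding by roughly 70%, even without vortexing. Replicates share this shift, so their agreement cannot reveal it.

**Remedy:** Repeat the assay without harvesting.

1. Regrow the clone in medium that doubles as assay buffer, such as synthetic medium with 50 mM MES, pH 5.5.
2. Read density on an aliquot, then discard it.
3. Swirl the flask lightly and slowly pipette 1 mL per tube.
4. Add one bead per ten cells. Shake at 170 rpm for a fixed time of ten minutes or less, since longer shaking activates cells.
5. Collect the beads magnetically, wash once gently, and count bound cells as before.

**If Tris is essential:** Rehearse the transfer using the culture's own medium, and accept it only if binding matches that of never-centrifuged cells within the precision you need. Slower spins and rest periods are unproven remedies. The size of the increase may also differ in your clone, so do not correct the old counts arithmetically.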